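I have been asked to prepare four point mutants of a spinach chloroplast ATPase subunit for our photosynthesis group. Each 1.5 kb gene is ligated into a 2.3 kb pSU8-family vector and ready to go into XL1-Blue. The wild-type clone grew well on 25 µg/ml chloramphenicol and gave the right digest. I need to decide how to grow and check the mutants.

The wild type is poor reassurance, since one substitution can make an insert troublesome. XL1-Blue carries Tn10 and therefore IS10. If a mutant burdens the cells, even our usual dose can select plasmids with IS10 just upstream of cat, probably because its outward-facing promoters raise resistance. Sequencing my gene would show nothing wrong.

My main decision, then, is to use about 10 µg/ml from the transformation plates onwards, broth included. I will plate untransformed cells alongside and increase the dose only enough to stop them growing. I will also save the starting DNA and keep subculturing to a minimum.

For each mutant, I will release the insert with enzymes that do not cut IS10. An affected clone would retain its 1.5 kb insert, but its backbone would run at 2.3 + 1.3 = 3.6 kb. Both backbone bands would mean a mixture. I would confirm by amplifying and sequencing the cat promoter region, then restart from an unaffected clone.

The evidence covers few constructs, so these plant genes may prove stable. Their digests will tell me.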